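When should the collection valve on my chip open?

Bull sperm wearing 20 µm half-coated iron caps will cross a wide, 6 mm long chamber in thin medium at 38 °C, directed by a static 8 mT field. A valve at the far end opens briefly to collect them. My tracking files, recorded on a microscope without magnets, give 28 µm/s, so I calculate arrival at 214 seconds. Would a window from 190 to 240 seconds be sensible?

That window could open after many of them have arrived. Your calculation uses an unsteered speed, and a static field of 5–10 mT can make capped bull sperm roughly 1.6 times faster. They beat just as often but go farther with each stroke, probably because limiting head yaw changes the shape of the beat.

Your starting estimate becomes 1.6 × 28 ≈ 45 µm/s, which gives 6000/45 ≈ 133 seconds for a straight crossing. Corkscrewing will lengthen that.

The multiplier is only lightly tested, so calibrate before programming the valve. Take three-second clips in the chip at around 500 frames per second, with and without 8 mT. Average positions over 0.1 seconds for path speed, and count tail bending cycles to see whether frequency holds steady. Check that a single swimmer slows again when the field goes off and that empty caps do not drift when it is on.

Finally, divide 6000 µm by each guided swimmer's rate of progress toward the valve. Set your window to cover that spread of arrival times.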